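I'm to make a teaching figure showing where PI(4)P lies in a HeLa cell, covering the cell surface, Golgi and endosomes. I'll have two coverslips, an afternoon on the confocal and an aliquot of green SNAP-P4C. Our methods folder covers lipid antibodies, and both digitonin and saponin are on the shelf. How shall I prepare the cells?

Reaching for that folder would mean letting one reagent's instructions govern another. Some of what a method calls impossible is only impossible for the tool it was written around. The folder would have me spend one coverslip on digitonin and one on saponin, and assemble a montage implying that these pools can't be seen together.

With recombinant P4C they can, although no one knows why it escapes the antibodies' restriction. So both coverslips get 20 minutes in prewarmed 4% paraformaldehyde and 0.2% glutaraldehyde, then an ammonium chloride quench. Next comes an hour on ice in 500 nM probe, 0.5% saponin and 5% BSA, three cold washes, and a 2% paraformaldehyde post-fix. I'll identify each compartment with a marker and take a stack through one cell showing all three.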